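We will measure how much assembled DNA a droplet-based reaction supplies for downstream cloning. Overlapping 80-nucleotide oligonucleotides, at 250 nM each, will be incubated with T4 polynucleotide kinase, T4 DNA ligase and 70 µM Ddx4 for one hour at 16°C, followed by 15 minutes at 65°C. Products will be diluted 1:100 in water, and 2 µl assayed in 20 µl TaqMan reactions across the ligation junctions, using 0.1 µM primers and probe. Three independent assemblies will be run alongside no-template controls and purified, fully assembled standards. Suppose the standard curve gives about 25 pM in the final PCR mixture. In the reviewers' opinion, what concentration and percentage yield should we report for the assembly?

The assay dilutes the assembly 100-fold and then tenfold, so 25 pM in the PCR corresponds to 25 nM in the original reaction. With each oligonucleotide at 250 nM, the maximum product concentration is 250 nM.

We considered whether carryover invalidates comparison with purified standards. After 1000-fold dilution, Ddx4 is at 70 nM, far below droplet-forming concentrations, and the PCR heating will further disrupt its interactions with DNA. Each oligonucleotide is at no more than 0.25 nM, 400-fold below the primers and probe, so competition is negligible. Unligated overlaps could be extended by the polymerase, but at this concentration only roughly 1% would find a partner per cycle, and bridging several junctions requires successive events. Ligated template doubles from the first cycle and should dominate the signal. Carryover is thus unlikely to shift the estimate materially.

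The authors should report about 25 nM assembled DNA, a yield of about 10%, with the mean and spread of the three independent assemblies.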